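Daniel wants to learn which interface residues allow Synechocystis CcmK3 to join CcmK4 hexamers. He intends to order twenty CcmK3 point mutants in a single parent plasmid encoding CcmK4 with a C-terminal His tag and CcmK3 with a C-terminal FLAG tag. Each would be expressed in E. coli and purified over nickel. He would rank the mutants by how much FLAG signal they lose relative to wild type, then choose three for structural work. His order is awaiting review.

The parent plasmid should change before any mutants are made. When both of these proteins are tagged at the C-terminus, less CcmK4 is recovered and the CcmK3 band is weaker, even with wild-type subunits. Every mutant would inherit that low starting signal, leaving little room to distinguish a mild defect from a severe one. Two N-terminal tags also give a weakened signal.

Daniel should rebuild the parent with His4 at the N-terminus of CcmK4, leaving FLAG at the C-terminus of CcmK3. This gives an intense partner band from which losses can be measured. He should run it beside a control expressing both His-tagged and FLAG-tagged CcmK4, and expect the wild-type pair to fall somewhat short of that control.

For each mutant, he should examine lysate, soluble fraction and eluate by stain and by blot. A missing FLAG band cannot count as an interface defect if the bait is missing too.

The order should go ahead on the rebuilt parent, with mutants ranked against wild type in that same design, using only eluates that contain bait.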